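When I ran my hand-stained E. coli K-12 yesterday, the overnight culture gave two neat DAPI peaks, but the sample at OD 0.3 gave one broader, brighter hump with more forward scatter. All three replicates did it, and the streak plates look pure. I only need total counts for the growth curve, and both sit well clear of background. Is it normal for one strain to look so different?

Yes, that's normal. At OD 0.3, E. coli cells are larger and busy copying their DNA, with overlapping replication rounds in rich medium. That gives more forward scatter and a brighter, continuous spread of DAPI signal. Overnight cells are smaller and have finished replicating, so they fall into neat peaks of whole chromosome numbers.

For total counts, use one gate wide enough for both patterns and carry on. Dilute the denser samples to keep within your instrument's recommended event rate, since cells passing through together count as one. Expect the distinct peaks to return as growth slows.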